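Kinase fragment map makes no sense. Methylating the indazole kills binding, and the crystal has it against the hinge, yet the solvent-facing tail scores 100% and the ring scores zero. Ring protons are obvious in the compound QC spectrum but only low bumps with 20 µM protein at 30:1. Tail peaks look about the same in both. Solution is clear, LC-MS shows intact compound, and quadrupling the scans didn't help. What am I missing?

Your ring protons are most likely exchange broadened. Protons against the hinge can shift so much on binding that even a few percent bound ligand broadens them severely, while the tail barely shifts and stays sharp. Their STD disappears into the noise, and normalization gives the tail 100%. The zero means unmeasurable, so I'd trust the crystal and methylation result.

I'd try these in order:

1. Record the fragment alone in identical buffer, at the same field and temperature, since QC in DMSO can hide pH or tautomer broadening. Overlay it on the mixture's off-resonance spectrum. Then add a potent ATP-site inhibitor to the protein sample. If the ring sharpens, hinge-site exchange is the cause. Any surviving tail STD suggests nonspecific binding or direct irradiation.
2. Shorten or remove the spin-lock protein filter, which also suppresses broad ligand peaks. Subtract a protein-only STD spectrum instead.
3. Drop to 2 to 5 µM protein, keeping 600 µM ligand, to reduce the bound fraction and sharpen the ring.
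4. Warm by 10 K if the kinase tolerates it, or use a lower field.

Once the ring is sharp, compare initial STD buildup slopes from about 0.5 to 3 s, because long saturation favors slowly relaxing protons. If it stays broad, drop the percentage map. Mark the ring as probably involved, with unmeasurable STD, and separately mark the tail protons with clear STD. Report the competitor-reversible broadening as your evidence of binding, though it measures neither distance nor affinity.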